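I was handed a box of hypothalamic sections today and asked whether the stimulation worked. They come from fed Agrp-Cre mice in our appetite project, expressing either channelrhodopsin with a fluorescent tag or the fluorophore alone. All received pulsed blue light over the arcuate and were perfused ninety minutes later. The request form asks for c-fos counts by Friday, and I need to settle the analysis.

Rushing to replace c-fos with phosphorylated CREB would cost me the right readout. That switch matters when a Gs-DREADD drives AgRP neurons, because CREB can be phosphorylated while c-fos stays flat. These mice have channelrhodopsin, which directly depolarizes the cells and makes them fire, so sustained stimulation should induce c-fos. I will stain as requested, count blind, and calculate the percentage of labelled neurons containing c-fos in each mouse. Then I will compare the channelrhodopsin animals with the illuminated fluorophore-only controls.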